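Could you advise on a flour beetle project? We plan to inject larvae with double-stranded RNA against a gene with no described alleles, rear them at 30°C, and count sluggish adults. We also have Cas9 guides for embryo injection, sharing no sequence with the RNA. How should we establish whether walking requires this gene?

Most people would worry about a common off-target, but your unrelated sequences make that unlikely. What concerns me is that both tools would be judged by one outcome. Tests that share a weak step can agree and all be wrong. Cargoes released from the same tether inside cells, for instance, can't confirm slow transport, since the release itself might be slow.

Here, any injury could make a beetle sluggish, so two separate side effects might make a dispensable gene look necessary. That is only a suspicion in beetles, but in fruit flies, RNAi and somatic CRISPR can both immobilise adults when germline nulls walk normally.

Breed two independent, sequenced null alleles, combine them, and score walking at 30°C before claiming a requirement. If those beetles are normal, give each reagent to nulls and wild types. Protection of the nulls would suggest genetic compensation, while continued sluggishness would indicate an artifact.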